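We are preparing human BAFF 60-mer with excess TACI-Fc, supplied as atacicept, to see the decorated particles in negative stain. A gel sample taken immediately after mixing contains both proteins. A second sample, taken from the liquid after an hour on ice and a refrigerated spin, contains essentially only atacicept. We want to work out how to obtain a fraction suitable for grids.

BAFF in the input must equal BAFF in the supernatant plus BAFF left in the tube, so look in the pellet. A cold spin shows only insolubility in the cold, which does not establish permanent crosslinking. This complex precipitates on ice but redissolves as intact, coated particles when warmed.

Therefore, confirm that an aliquot clears on warming, dissolve the pellet in room-temperature buffer and perform size-exclusion chromatography entirely at room temperature. Keep the early peak off ice, and compare its micrographs with bare BAFF, since aggregates also elute early.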